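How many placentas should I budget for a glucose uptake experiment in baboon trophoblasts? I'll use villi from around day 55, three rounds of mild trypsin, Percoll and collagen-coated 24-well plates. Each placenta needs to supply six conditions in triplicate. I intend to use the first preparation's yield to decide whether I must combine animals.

Your budget rests on an extraction that ends after a fixed number of passes. When attachment determines what gets collected, the uncollected portion can contain a different population altogether. Cultured mouse gut illustrates this: it sheds villi that can hold its entire detectable response to a stimulus, and harvesting just the remaining wall misses them.

Your overlooked portion would be the tissue that settles after round three. You could underestimate the available cells and combine animals needlessly, sacrificing independent replicates.

In rhesus villi at this stage, digests 4–8 provide most of the usable trophoblasts, with little stroma after Percoll and plating. Early digests are sparse and rich in cells positive for both cytokeratin 7 and vimentin. I'd suspect the same in baboons, but check. On your first placenta, add five shaken 30-minute rounds in 0.2% trypsin and process all eight separately. Count the cells, double-stain at 24 hours, and base your budget on the rounds that attach well and reach 90% cytokeratin-positive, vimentin-negative cells.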